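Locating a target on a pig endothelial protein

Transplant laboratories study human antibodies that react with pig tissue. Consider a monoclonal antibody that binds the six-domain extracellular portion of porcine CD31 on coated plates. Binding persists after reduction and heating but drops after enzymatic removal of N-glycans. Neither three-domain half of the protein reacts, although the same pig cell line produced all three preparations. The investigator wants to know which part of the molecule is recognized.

Two negative halves suggest an epitope at their junction, but they do not prove it. A single domain may react strongly although the half containing it is silent, and a shared cell line does not prevent this. Examples are scarce and the frequency is unknown. Settle the matter by assaying all six domains alongside both halves and the full ectodomain, retaining the antibody's isotype and ideally using two controls per domain.

If a domain reacts, prepare one mutant for each of its N-glycosylation sites. Include complex-type sites, since even mannose-binding antibodies can depend on them. Express each titration area as a fraction of the unmutated domain's area. Reduced fractions nominate contacts, whose glycans should be identified by site-specific mass spectrometry.

The assignment remains provisional, because an isolated domain can present sugars that the antibody does not require on whole CD31. Return to the full ectodomain and test single knockouts, combined knockouts and a deletion of that domain. Lost binding supports the assignment, whereas retained binding suggests an incidental interaction or compensation elsewhere. Should no domain react, carry out the mapping in the full ectodomain.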